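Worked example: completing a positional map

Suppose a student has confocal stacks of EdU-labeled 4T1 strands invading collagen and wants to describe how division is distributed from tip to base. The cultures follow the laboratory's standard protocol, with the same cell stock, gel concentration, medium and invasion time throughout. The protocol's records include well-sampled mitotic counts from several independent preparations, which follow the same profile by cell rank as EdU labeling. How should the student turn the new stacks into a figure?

The student should plot the EdU-positive fraction at each rank and read it in the usual way.

That reading fails when DNA synthesis and mitosis are distributed differently along a strand. In some collagen cultures, including 4T1, synthesis is enriched at the rear while the leaders show no shortage of note in division relative to their labeling. Because laboratories obtain different results, each should compare EdU with a mitotic marker in its own strands. Here the protocol's records already supply that comparison, under the same conditions, and the profiles agree. No further staining or tracking is needed.

Number the cells from the tip, scoring up to eight per strand and pooling ranks 5–8. At each rank, divide the number of EdU-positive cells by the number scored. Calculate these fractions separately for each preparation, then plot their means with the individual values visible. Cite the existing mitotic counts in the legend, and use the EdU profile as the estimate of how division is distributed along these strands.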